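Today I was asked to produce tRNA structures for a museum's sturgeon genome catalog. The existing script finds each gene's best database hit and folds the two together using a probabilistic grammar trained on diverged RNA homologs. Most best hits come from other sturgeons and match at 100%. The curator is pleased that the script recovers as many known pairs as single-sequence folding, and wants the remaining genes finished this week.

Those 100% matches are what catch my eye, because they mean each gene is being folded against itself. The grammar probably treats conservation as a hint of pairing, and an exact match gives that hint at every loop position too. Equal recovery of known pairs is therefore no reassurance. Overcalling leaves sensitivity flat while taking perhaps five to ten points off precision, the fraction of called pairs that are correct.

I will change the search to choose homologs at about 55–80% identity, where a partner can improve both measures substantially. Genes with only exact matches will go through the single-sequence grammar. Settling for a 98% hit is unlikely to gain much sensitivity, although a precision penalty there is only an extrapolation.

Not every grammar need behave this way, so I will take genes with trusted structures and fold each alone, with itself, and with a diverged partner, using grammars trained on the same structures. Scoring only the sturgeon sequence, I will show the curator correct/predicted pairs beside correct/reference pairs.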